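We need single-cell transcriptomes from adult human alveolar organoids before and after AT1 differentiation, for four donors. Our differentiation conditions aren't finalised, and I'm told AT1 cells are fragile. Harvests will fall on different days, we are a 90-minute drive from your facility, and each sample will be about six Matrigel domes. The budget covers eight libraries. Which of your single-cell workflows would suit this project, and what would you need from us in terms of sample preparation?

We'd recommend 10x Flex, which uses fixed cells. You can fix each harvest in your own lab and bring all eight together, sparing fragile AT1 cells the journey and reducing batch effects.

1. Finalise differentiation first, checking AGER, CAV1 and SFTPC by qPCR or staining. Try seven days of LATS inhibitor in complete expansion medium, since also withdrawing Wnt activators and growth factors can make organoids hard to dissociate intact. Expect AT2 cells alongside mostly transitional AT1-like cells. Four donors at two stages leaves no spare libraries.
2. Rehearse a harvest to check yield, ideally at least 300,000 cells per sample and over 80% viability. Add domes if six fall short.
3. Remove Matrigel with cold recovery solution and digest in TrypLE at 37 °C, pipetting gently and inspecting every four minutes until mostly single cells. Treated organoids can need up to 30 minutes, untreated ones only a few. Filter at 40 µm.
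4. Fix immediately with the 10x kit, keeping fixation time identical across samples, and store at −80 °C following its long-term protocol.
5. Send samples on dry ice with counts, viability and fixation dates. We'd aim for 5,000 to 10,000 cells each.

Stain for AGER before and after the trial dissociation, because good viability can hide selective AT1 loss. If those cells disappear, snap-freeze intact organoids and use nuclei for both stages. Flex is probe-based, so choose 3′ single-nucleus sequencing if you need variants or transcripts outside its panel.

Ask for a multiplexed quote before buying reagents, as pooling may leave money for a pilot.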